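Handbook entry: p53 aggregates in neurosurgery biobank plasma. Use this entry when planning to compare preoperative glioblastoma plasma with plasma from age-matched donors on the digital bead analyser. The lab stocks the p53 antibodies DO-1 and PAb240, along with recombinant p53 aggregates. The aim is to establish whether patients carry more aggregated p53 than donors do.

1. Coat the beads with DO-1 and detect with biotinylated PAb240, whose epitope is exposed by unfolding. DO-1 ignores conformation, and using it on both sides can make donors read almost as high as patients, possibly through native p53 oligomers or anti-mouse antibodies.
2. Run recombinant aggregates only to confirm that the reagents work. They cannot reveal plasma background and can favour the wrong pair.
3. Mix 20 µL plasma with 80 µL diluent, because 5 µL plasma separates samples less well.
4. Use 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase for good signal over background and a wide range.
5. Calibrate with silica particles carrying both epitope peptides. Report particle equivalents, since the particles are stand-ins for aggregates.
6. Note in the report that unfolded monomers may contribute, because this design does not exclude them.
7. Judge performance by patient-donor separation. Expect about sixfold less patient signal than with DO-1 on both sides, and an occasional high donor. The groups separate much better, so stay with DO-1/PAb240.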